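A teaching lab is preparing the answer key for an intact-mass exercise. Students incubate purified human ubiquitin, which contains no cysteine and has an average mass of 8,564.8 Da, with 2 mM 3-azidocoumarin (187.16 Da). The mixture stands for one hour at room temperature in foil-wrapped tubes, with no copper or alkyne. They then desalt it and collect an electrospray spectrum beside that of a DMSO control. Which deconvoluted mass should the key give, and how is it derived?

Give 8,564.8 Da for both samples, and read the spectra as usual.

The answer follows from how the peaks arise. A protein of mass M carrying z protons appears at m/z = (M + 1.007z)/z. Deconvolution inverts this to M = z × (m/z − 1.007). After desalting and under denaturing conditions, a dye should change M only if it has reacted with the protein.

Now consider the available reactions. Click coupling needs an alkyne, and the foil prevents photochemistry. An aryl-type azide at millimolar concentration can also react within an hour with a reactive free cysteine, releasing nitrogen and leaving a sulfenamide. For such a protein, the key would need an adduct at 187.16 − 28.01 = +159.15 Da and a sulfur-loss species at −32.06 Da.

That route begins with a thiol, and ubiquitin has no cysteine to supply one. Neither entry belongs in this key, and no thiol-blocking control is needed. The expected shift is zero, so the ion with ten protons should appear near m/z 857.5 in both samples.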